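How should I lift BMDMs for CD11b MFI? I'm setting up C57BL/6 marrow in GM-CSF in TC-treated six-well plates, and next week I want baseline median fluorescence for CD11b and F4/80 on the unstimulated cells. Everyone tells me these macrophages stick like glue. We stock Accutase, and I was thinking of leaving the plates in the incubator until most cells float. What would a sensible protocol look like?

Keep the plates out of the incubator. Even though Accutase is mild, a warmer, longer digestion (5 minutes at room temperature, then 10 at 37°C) moves CD11b intensity somewhat in these cells relative to a cold, enzyme-free harvest. You could end up calling a harvest effect your baseline.

Remove the medium, rinse with PBS, and leave Accutase on for 10 minutes, all at room temperature. Don't wait for everything to float. Just scrape the stragglers off gently. Stick to both that time and that temperature, and you can expect CD11b to resemble what EDTA gives.

Your F4/80 needs more attention, because it still differs moderately between those harvests. Lift companion wells with EDTA for 15 minutes on ice plus scraping, stain everything together, and compare both markers using matching live gates. Differences larger than your replicate scatter mean the number depends on harvesting. They don't make EDTA right, as it is rough on the cells.

Count live cells too, since recovery may differ from warm digestion. Then report your room-temperature values with the EDTA values beside them.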